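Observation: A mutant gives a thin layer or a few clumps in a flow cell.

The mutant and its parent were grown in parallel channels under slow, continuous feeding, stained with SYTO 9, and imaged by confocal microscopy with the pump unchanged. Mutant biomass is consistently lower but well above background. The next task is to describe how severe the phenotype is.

Reporting a partial defect now could understate a severe one. Slow flow can leave unattached cells behind, and SYTO 9 counts them, dead ones included. Replication cannot correct this. The size of the bias is not established, so test it directly.

1. In spare parent channels, step up the flow to find a rate and duration at which drifting cells vanish and biomass plateaus without structures tearing.
2. Flush all channels that way with complete medium at growth temperature, recording ml/h and time.
3. Compare identical fields before and after by transmitted light or a reporter. Reporter biomass after divided by biomass before gives the retained fraction.
4. Resume growth flow and stain with SYTO 9 and propidium iodide. Measure biomass and membrane damage, and look for filaments.
5. Confirm an intact parent biofilm, planktonic growth of the mutant, and flush-resistant biofilm after complementation.

Only viable clumps that remain support "reduced biofilm formation". Describe the material that left as loosely associated cells. Fragile biofilm may leave too, so include the initial measurements when studying weak attachment.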